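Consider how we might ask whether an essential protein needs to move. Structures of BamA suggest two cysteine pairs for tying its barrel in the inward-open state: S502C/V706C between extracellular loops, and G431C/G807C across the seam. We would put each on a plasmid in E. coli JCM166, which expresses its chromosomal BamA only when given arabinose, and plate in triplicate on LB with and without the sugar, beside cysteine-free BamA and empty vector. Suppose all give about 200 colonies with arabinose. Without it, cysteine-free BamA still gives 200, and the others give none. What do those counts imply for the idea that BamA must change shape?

The controls establish what the missing colonies mean. Equal counts with arabinose show that the plasmids transform comparably and that neither variant is strongly toxic while normal BamA is present. Without arabinose, the empty vector shows that depletion is lethal, and cysteine-free BamA shows that the plasmid and the parent protein can support growth. Both double mutants therefore fail to complement, with plating efficiency down by roughly a hundredfold or more.

The main alternative is that the substitutions spoil folding or function regardless of any bond. This deserves most thought for the seam pair, since replacing glycines can disturb packing and G807 lies near the kink of the last strand. To explain the whole result, however, two separate pairs of substitutions would each have to abolish growth. Cysteine is small, the extracellular loops are generally tolerant of point changes, and cells can form colonies with considerably reduced BamA activity. Partial impairment is plausible, but two independent lethal defects are much less so.

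The proposed mechanism, by contrast, needs nothing unusual. BamA passes through the oxidizing periplasm, and cysteines placed close together in the folded barrel should readily form disulfides. Removing the native cysteines also eliminates them as wrong partners. Two tethers in different places, chosen to hold the same state, then give the same outcome.

The counts thus support the idea that BamA must leave the inward-open state to perform its essential job, with disulfide locking the likeliest cause of the growth failure. Restored growth on a tolerated dose of a reductant such as TCEP, or complementation by the single-cysteine variants, would confirm that attribution. The counts do not reveal how far the barrel must open or which step of outer membrane protein assembly requires the movement.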